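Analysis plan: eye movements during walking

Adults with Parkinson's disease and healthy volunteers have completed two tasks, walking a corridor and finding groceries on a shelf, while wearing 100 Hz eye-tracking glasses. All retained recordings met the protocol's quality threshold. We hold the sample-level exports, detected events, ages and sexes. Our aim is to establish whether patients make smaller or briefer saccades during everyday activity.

Every group comparison will be reported with a second fit that includes percent invalid samples as a continuous covariate. At 100 Hz a saccade covers only a handful of samples, and a short dropout can cut it, divide it or erase it. Long saccades are hit most often, so the group with more dropouts can appear to make smaller movements. Meeting the threshold does not prevent this. Even where most recordings lose under 1%, the gaps may concentrate around saccades.

For each task separately, we will do the following.

1. Calculate `100 * invalid samples / all samples` for each participant over the analyzed period.
2. Compare this percentage between groups with a rank-sum test, and plot each outcome against it.
3. Fit `outcome ~ group + age + sex` to participant means.
4. Fit `outcome ~ group + age + sex + percent_invalid`. A participant random intercept will be added only if we analyze repeated rows.
5. Tabulate both group estimates and the loss slope with confidence intervals. We will state whether the group estimate moved toward zero or merely became less precise, since correlated predictors widen intervals.
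6. Confirm that the groups overlap in loss, as adjustment cannot rescue the comparison otherwise. If a few recordings dominate, we will refit without them or use `log(1 + percent_invalid)`.

The covariate stays even if the disease causes the dropouts. Tremor that jostles the glasses and truncates a recorded saccade produces instrument error. Simply discarding the worst recordings could leave the remainder unbalanced.

We will call a difference robust to loss only if it survives adjustment. Otherwise we will describe it as inseparable from tracking quality. That would not establish an artifact, because loss may follow disease severity and adjustment may remove a true effect. Direct evidence for truncation is thin, so our paired fits will gauge how much loss matters here.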